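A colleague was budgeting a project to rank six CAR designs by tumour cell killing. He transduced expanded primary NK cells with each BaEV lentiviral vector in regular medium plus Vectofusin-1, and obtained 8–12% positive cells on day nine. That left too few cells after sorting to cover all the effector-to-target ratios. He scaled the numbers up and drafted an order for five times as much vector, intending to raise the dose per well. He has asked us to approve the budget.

The order should wait, because it assumes that yield rises in proportion to dose. Returns usually diminish, and his medium is a cheaper place to intervene. Raising its viscosity from about 0.8 to 3 centipoise can give roughly five times the CAR transduction of plain medium. His gain over Vectofusin-1 will probably be smaller.

He should measure dilutions of 3% methylcellulose, roughly 56 kDa, by capillary viscometry at 37°C, taking centipoise as 0.69 × sample time / water time. Each 200 µL well then receives enough stock to reach 3 centipoise with everything added, including 100,000 cells, vector and 100 U/mL IL-2. The cells are washed a day later. Vectofusin-1 can leave the budget, since it contributes nothing further.

Because the supporting evidence is modest, he should compare this with his current conditions in matched donors, bracket the viscosity and step the vector dose down. Viable CAR-positive counts on day nine then set the order. For each design, the vector required equals cells needed divided by positive cells recovered per well, multiplied by vector per well. He should confirm killing before starting the ranking.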